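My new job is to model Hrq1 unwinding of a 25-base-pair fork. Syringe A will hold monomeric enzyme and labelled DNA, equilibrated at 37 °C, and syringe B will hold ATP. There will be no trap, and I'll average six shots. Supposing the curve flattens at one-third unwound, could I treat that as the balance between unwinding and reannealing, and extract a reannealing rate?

That calculation assumes the endpoint depends only on what is in the final mixture. But I would be preparing that mixture in just one way, and proteins can retain the effects of earlier conditions. Any such effect would be absorbed into my fitted constant.

Syringe A is the earlier condition here. Hrq1 equilibrated with DNA can stop near 30% where Hrq1 equilibrated with ATP reaches about 70%, monomer included. Why is unresolved. Reannealing may contribute to either plateau, but assigning it the whole shortfall could exaggerate it badly.

So I need both mixing orders before I model anything. I'll give the enzyme five minutes at 37 °C with either fork or ATP plus magnesium, then supply the missing substrate, keeping final concentrations identical. I'll fit one or two exponentials and compare total amplitudes and rates. Only if the orders agree will I pursue reannealing as the main explanation.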